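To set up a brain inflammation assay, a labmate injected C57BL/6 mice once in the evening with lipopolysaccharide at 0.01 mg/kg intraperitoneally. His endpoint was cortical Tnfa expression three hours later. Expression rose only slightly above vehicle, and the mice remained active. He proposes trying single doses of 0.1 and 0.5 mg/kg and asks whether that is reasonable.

Raising the dose is reasonable here. It can fail when the goal is brain fluorescein leak, because 3 mg/kg may do little while 5 mg/kg causes deaths. That calls for 2 mg/kg an hour after lights-off on two consecutive days, with measurement a day later and a local pilot, since laboratories' findings conflict. His endpoint, however, is early gene expression, which responds far below lethal doses. He should run the proposed series with time-matched vehicle controls, monitor welfare, and keep the lowest dose that gives clear induction.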